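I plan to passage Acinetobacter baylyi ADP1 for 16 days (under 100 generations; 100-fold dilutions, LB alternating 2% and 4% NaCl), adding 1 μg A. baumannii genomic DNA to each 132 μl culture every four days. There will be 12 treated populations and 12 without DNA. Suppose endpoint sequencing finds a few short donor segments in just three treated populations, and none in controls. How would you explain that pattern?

My first thought is that a cell must take up the DNA, integrate it, and leave enough descendants for sequencing to notice. ADP1 readily takes up DNA from any source, but A. baumannii is divergent enough that poor pairing and mismatch repair should make integration rare, favouring short tracts in conserved regions.

Could the populations have lost competence, wasting the later additions? ADP1 can lose it during prolonged passaging, but to explain nine negative populations, noncompetent mutants would have to take over early in most of them. Starting from one in a hundred thousand, reaching half the population in 50 generations requires an advantage of roughly 25% per generation. That is implausibly large for shedding competence, and the early additions would still have worked. High salt might lower uptake, but all treated populations share that condition.

I also wonder whether the segments could be leftover DNA or mismapped reads. Clean controls argue against mismapping of native sequence, but cannot exclude carryover. However, free DNA is diluted 100-fold per transfer and should give scattered coverage across the donor genome. Discrete tracts joined to recipient sequence on the same reads would settle this.

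Then there is visibility. With roughly a million cells surviving each transfer, drift cannot plausibly lift a new recombinant to detectable frequency in under 100 generations. Many could arise and be lost or remain rare.

I would therefore read this as real, infrequent interspecies recombination, with detectable recombinants in three populations, most likely because their lineages were favoured or happened to be picked for sequencing. The segments could have helped or simply hitchhiked with salt-adaptive mutations, and moving them into the ancestor for competition assays would distinguish these. The other nine show no detected transfer, which requires no loss of competence to explain.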